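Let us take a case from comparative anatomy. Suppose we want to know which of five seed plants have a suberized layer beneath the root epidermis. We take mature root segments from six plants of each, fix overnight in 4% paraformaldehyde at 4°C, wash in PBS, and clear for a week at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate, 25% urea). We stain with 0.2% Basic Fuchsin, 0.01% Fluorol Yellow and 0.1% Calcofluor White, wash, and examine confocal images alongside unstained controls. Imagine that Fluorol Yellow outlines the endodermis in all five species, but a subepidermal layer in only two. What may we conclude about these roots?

Fluorol Yellow partitions into hydrophobic material, so in a root wall it chiefly reports the aliphatic part of suberin. A root without a suberized subepidermal layer should show a bright endodermis with dark outer walls, which is what you see in three species.

Could a week in deoxycholate and urea have erased a layer in those three? Clearing removes membranes and soluble lipids, and may take some associated waxes, but suberin is an insoluble, cross-linked polyester whose breakdown normally needs much harsher chemistry. To mislead you, clearing would have to remove nearly all the staining from the outer layer while sparing the same polymer in the endodermis. Some dimming is possible, but such selective loss is unlikely. The stained endodermis also argues against poor penetration, since both dye and light pass through the outer layers to reach it.

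Could something else supply the signal in the two positive species? Phenolic walls can autofluoresce, but your unstained controls would show that at the same settings. Oil bodies would appear as droplets, and a cuticle would lie on the outer surface, so neither readily mimics a layer of outlined cells beneath the epidermis. Lignin alone should appear mainly in the fuchsin channel, and Calcofluor lets you confirm which cell layer you are looking at.

With the unstained controls dark at that position, you can conclude that two species have a suberized subepidermal layer, and that the other three have none detectable in these segments under these growth conditions. All five have a suberized endodermis, which gives your negatives a good internal positive control. You can call the outer layer a suberized hypodermis, or an exodermis if fuchsin also reveals Casparian bands in its radial walls. The three negative species might still form one at another age or under stress.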